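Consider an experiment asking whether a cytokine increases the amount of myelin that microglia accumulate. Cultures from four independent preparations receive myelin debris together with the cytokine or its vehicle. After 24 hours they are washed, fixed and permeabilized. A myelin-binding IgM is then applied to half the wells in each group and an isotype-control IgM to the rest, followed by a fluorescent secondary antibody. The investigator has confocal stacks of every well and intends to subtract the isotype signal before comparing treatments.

The intended analysis is appropriate. An isotype IgM becomes a doubtful baseline when living microglia encounter it while taking up myelin. It can then lower uptake below vehicle, making an inactive test antibody look like a stimulator. In this experiment both IgMs arrived after fixation, when uptake had ended. Neither could have changed it, and the isotype serves its ordinary purpose of estimating nonspecific staining.

Begin by confirming that the two IgMs were used at the same concentration, with identical secondary antibody and microscope settings. Check that the images are not saturated, since saturation hides differences between heavily loaded cells.

Next, outline the cells by one rule across all wells and measure fluorescence within those boundaries. Use the optical sections to exclude debris lying on the cell surface or the dish, because the antibody also stains myelin that was never engulfed. Express the result as signal per cell and average the replicate wells.

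For each preparation, subtract the isotype signal from the myelin-antibody signal under the same treatment. Matching matters because a cytokine may alter cell size or nonspecific binding. Then calculate:

Fold change = (myelin stain with cytokine − isotype stain with cytokine) / (myelin stain with vehicle − isotype stain with vehicle).

Take the natural logarithm of each of the four fold changes and find their mean and standard error. The 95% confidence interval is the mean plus or minus 3.18 standard errors, using the t value for three degrees of freedom. Exponentiate the mean and both limits.

Finally, report the fold change with its interval, and conclude that the cytokine increased accumulated myelin if the lower limit exceeds 1. Describe the outcome as myelin content at 24 hours, which reflects both ingestion and digestion. There is no need for extra cultures to test whether the isotype affects uptake.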